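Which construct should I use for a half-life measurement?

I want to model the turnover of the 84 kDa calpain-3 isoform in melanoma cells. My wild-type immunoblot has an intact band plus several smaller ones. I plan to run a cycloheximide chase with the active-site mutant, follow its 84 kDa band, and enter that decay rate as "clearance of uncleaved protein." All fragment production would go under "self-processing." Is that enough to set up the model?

Your model needs another route, cleavage by other enzymes. Disabling the active site leaves the protein's cleavage sites available. For this isoform in melanoma cells, expect the mutant to have about as much intact protein as the wild type and a similar set of fragments. Your assignments could overstate both clearance and self-processing.

Assuming first-order loss, write:

k(wild type) = k(self) + k(other cleavage) + k(clearance)

k(mutant) = k(other cleavage) + k(clearance)

Chase both constructs together, with a vector control. The difference estimates activity-dependent loss, and represents self-cleavage only if the remaining rates are unchanged. The mutant's intact band alone cannot separate its two terms.

Collect floating cells as well as attached ones, blot them separately, and count both toward the total. The wild type makes cells detach, which can masquerade as protein decay.

Before fitting, compare fragments / (fragments + intact) in samples lysed directly in denaturing buffer. Similar values argue against a dominant self-processing term. The evidence for other proteases is indirect, so also verify with a substrate that your mutant is inactive.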